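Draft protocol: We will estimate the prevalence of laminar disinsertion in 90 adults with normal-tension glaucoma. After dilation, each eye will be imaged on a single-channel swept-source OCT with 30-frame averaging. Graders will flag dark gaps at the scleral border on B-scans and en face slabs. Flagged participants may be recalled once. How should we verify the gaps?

Comments: Speckle is the obvious concern, and your averaging deals with it.

However, both displays inherit one measurement, and anything that distorts it will appear to be corroborated. Cell biologists meet this when several cargoes, all freed from the same tether, seem to confirm slow transport although the release step could be responsible.

Here the common dependency is detection of a single polarization component, which swept-source operation does not remove. Scleral birefringence can turn intact tissue into a nearly vertical dark band in both displays, inflating your prevalence. Verification must therefore use polarization-independent imaging.

1. At recall, acquire a dense volume with two orthogonal detection channels and balanced reference powers.
2. Reconstruct |E1 + E2|² and locate the original gap there.
3. Inspect the same slice in |E1|² + |E2|². Reject gaps that fill in, accept those that persist without shadowing, and check the paired en face images.
4. For anyone not rescanned, report a suspected defect with birefringence artifact not excluded, and give prevalence with and without these cases.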